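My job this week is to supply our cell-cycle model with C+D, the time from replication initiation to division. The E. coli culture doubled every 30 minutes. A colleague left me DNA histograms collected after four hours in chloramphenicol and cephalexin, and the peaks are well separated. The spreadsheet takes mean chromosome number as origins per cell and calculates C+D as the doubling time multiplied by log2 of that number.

First I need a new count from exponential cells given rifampicin (300 µg/ml) and cephalexin (36 µg/ml) for four hours. Initiation persists longer under chloramphenicol, despite the rapid translation block, and the additional rounds finish without blurring any peaks. A count inflated by a quarter would add 30 × log2(1.25), or about ten minutes, to C+D.

Until then, the spreadsheet's answer is only an upper limit, assuming completed replication and no division. Findings elsewhere are inconsistent, so I will split the new culture and measure the gap between the drugs myself.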